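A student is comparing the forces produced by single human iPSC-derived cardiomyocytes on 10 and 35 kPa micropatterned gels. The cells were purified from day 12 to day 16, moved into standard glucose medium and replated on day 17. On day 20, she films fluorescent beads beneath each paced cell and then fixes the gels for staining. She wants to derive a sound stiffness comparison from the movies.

A recorded force reflects both the substrate and the cell's condition at that moment. Over several weeks, medium can alter that condition: cells returned to glucose tend to start stronger, then fade and die sooner, most noticeably on stiff gels. Tracking to day 40 therefore favors staying in glucose-free lactate medium. These gels are fixed on day 20, before that later decline matters, so glucose is adequate and the ordinary calculation applies.

1. Force depends on beat rate. Confirm that each cell follows 1 Hz pacing, and count those that do not at each stiffness.

2. A contracting cell drags the gel and its beads. Compare the relaxed frame with the peak contraction frame to obtain the displacement field, u.

3. For small deformations of an elastic gel, displacement is the traction field T convolved with the gel's response G. In Fourier space this becomes u(k) = G(k)T(k). Calculate G from each gel's modulus and Poisson ratio.

4. Inversion amplifies tracking noise. Solve for T with regularization, choosing its strength by a consistent rule.

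5. Opposite ends of the cell pull in opposite directions, so their vectors cancel. Sum the magnitudes instead: F = Σ|T|ΔA, where ΔA is the area of one grid element. Average F over several beats.

6. Forces across cells are roughly lognormal. For each stiffness within a batch, calculate the geometric mean, M = exp(mean of ln F).

7. Form R = M(35 kPa)/M(10 kPa) for each differentiation batch. Average ln R across batches, calculate its confidence interval, and exponentiate both.

The result describes day 20 cells in glucose and makes no prediction about later weeks. Laboratories disagree about medium effects, so she should check her own movies and stains for healthy cells at both stiffnesses. She has no reason to repeat the experiment with different feeding.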